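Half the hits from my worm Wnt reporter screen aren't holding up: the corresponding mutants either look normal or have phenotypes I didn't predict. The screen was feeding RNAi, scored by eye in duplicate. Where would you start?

I'd start by sequencing the hit clones and retesting them blind. Losing half the hits from a screen scored by eye isn't unusual, and scoring noise and misidentified library clones are the cheapest explanations to eliminate. Measure fluorescence in about 20 stage-matched animals on three separate days, alongside empty vector and pop-1 RNAi. Check the inserts for matches to paralogs, too.

Next, cross the reporter into the mutants for hits that repeat. A normal-looking worm can still have altered reporter output, because Wnt components are often redundant. If the mutant shifts the reporter, keep the hit and look for enhancement in a weak Wnt pathway mutant. If it doesn't, feed the RNAi to a null carrying the reporter. An effect that persists without the target gene is off target.

Also test the clones on an unrelated reporter or one with mutated TCF sites. That catches genes affecting growth, general expression or transgene silencing, which could explain your unexpected phenotypes.

If you scored POPTOP in the L4 somatic gonad, some predictions may be backward. There it can rise with nuclear POP-1, so losing an activator like LIT-1, which drives POP-1 export, can brighten it. This doesn't hold everywhere, so check which way reducing lit-1 moves your signal, and classify hits by POP-1 localization and cell fate.

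Before discarding anything, look at the allele. It may be weak, maternally rescued or carrying background mutations, so favor outcrossed nulls. Nulls can also reveal earlier functions that partial knockdown spares. Where no good allele exists, a second, nonoverlapping RNAi fragment is the quickest independent check.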